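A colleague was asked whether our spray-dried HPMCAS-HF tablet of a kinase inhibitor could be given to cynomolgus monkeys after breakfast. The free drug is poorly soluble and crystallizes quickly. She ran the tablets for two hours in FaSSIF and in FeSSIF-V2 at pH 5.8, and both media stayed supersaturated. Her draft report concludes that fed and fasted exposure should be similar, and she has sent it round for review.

Repeat the fed test at pH 5.0, 5.5, 5.8 and 6.0 before issuing this conclusion. A fed monkey's intestine reportedly spans about pH 5–6, and HPMCAS-HF barely dissolves at the lower end. The run at 5.8 cannot show whether the drug would sit trapped in wet polymer and crystallize there.

Keep the medium's composition otherwise constant, and run tablets in triplicate for five hours at 75 rpm beside a crystalline control. Measure crystalline solubility, Cs, in each medium, load at least twice that, and divide dissolved concentration by Cs to get S. Check the residues by powder X-ray diffraction.

If S stays near or below 1 at pH 5.0–5.5 while the control is unaffected by pH, the report should say that food may lower AUC and Cmax and greatly delay the peak. Crystals strengthen that warning. Supersaturation in all four media would support her draft.

The link to exposure rests on limited evidence, so confirm either outcome with a fed/fasted crossover. For now, the report should call the risk untested.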